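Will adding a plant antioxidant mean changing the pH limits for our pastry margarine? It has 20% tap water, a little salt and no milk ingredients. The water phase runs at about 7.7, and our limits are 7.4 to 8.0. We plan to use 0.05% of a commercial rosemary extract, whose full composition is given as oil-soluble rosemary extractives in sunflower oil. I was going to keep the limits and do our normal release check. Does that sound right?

Your extract is an oil-soluble preparation carried in sunflower oil, and that makes your plan sound. It will stay almost entirely in the fat, so expect the water phase to remain near 7.7.

The extracts that cause surprises are water-soluble blends, such as some green tea powders. Their whole dose collects in a small amount of water, along with any acid the supplier may have included for stability. In a weakly buffered recipe, the pH can then land near 4 even though the named active suggests 6 to 7. Your product's composition is fully accounted for, and it includes no water-soluble acidulant. You have no reason to titrate it or to make an acidified control.

Go ahead in the usual way.

1. Blend the extract into the melted fat at 0.5 g per kilogram of finished margarine, mixing well so that it is evenly distributed.

2. Prepare the water and salt as you always do, and process the batch normally. Keep 7.4 to 8.0 on the batch record.

3. Take your release sample and melt it at 80 °C in a covered vessel until the fat and water form separate layers.

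4. Pipette off the lower layer, carrying over as little fat as possible, since a greasy electrode responds slowly. Let it cool to room temperature.

5. Calibrate the meter with buffers that bracket the expected value, such as pH 7 and 10. Read the sample beside water recovered in the same way from your standard margarine.

6. Record the value and release the batch if it meets your existing limits.

A difference of around a tenth of a unit is unremarkable in such lightly buffered water. If both samples shift together, look at the meter and the water supply, as you would for any other batch.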